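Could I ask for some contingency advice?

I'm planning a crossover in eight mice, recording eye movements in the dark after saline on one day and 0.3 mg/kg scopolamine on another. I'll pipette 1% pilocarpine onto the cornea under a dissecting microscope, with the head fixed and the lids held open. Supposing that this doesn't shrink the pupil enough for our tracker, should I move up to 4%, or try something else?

**Reply**

One would ordinarily wonder whether so small a drop had missed the eye, but you'll be watching it land.

The catch is that you'd be raising the dose of an agonist in the presence of its antagonist. Overcoming a blockade by force can take a great deal of drug, and side effects may arrive before the benefit does.

On scopolamine days, the muscarinic receptors of the sphincter will be largely unavailable. With 4% you risk more systemic pilocarpine and still no trace, and every lost drug session wastes its saline partner too.

Stay at 1% and go after the dilator's adrenergic supply, by adding brimonidine 0.2%/timolol 0.5%. Users report that this makes tracking workable at your dose of scopolamine, though the best schedule is unknown. In a dark pilot under scopolamine, try 1–2 μL at injection, then your pilocarpine five minutes later, wicking after each, and record 15 minutes after that. Keep the dose low and check alertness, because brimonidine can sedate. Both drops must go in on both days of the crossover.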